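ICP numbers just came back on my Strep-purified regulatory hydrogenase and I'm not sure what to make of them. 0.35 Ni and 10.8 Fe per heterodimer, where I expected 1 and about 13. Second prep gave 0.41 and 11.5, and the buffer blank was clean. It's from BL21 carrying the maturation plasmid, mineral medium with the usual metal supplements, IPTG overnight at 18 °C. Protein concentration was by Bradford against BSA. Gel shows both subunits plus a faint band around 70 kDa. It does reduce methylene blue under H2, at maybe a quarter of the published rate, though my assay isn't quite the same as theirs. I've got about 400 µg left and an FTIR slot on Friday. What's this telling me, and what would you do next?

Most likely your iron-sulfur clusters are largely in place, but only about 40% of the protein has a nickel site. Bradford error could explain the low iron, but it cancels from the metal ratio, and you have about 1 Ni per 30 Fe instead of 1 per 13. That roughly fits your activity, given the different assay.

There are three causes worth considering, likeliest first.

1. Nickel delivery is limiting, because BL21 imports it poorly and standard trace mixes contain little. Try 1, 30 and 100 µM NiCl2 alongside your current dose, and add a permease such as HoxN if your plasmid lacks one. The regulatory enzyme can keep gaining activity up to 100 µM even with a permease. The best dose varies between labs and systems, though, so check growth and activity and keep the lowest that gives the maximum.
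2. Expression is outrunning maturation. Drop IPTG to about 50 µM, extend induction to 48 hours, and check that the Hyp proteins are expressed. CO supply can also limit aerobic maturation, which HypX or lower aeration may help.
3. You have excess small subunit, which carries iron but no nickel. This is plausible if it bears the tag, so check the band ratio and remove it by gel filtration.

The faint 70 kDa band is probably DnaK, and is too minor to explain the shortfall.

Keep Friday's slot. Your 400 µg is about 4.5 nmol, so 10 µL gives at best 0.45 mM protein and under 0.2 mM nickel sites. Expect weak bands and average plenty of scans. Reserve 30 µg for assays and a gel, and keep the concentrator filtrate as your background.

Measure it as isolated, then under H2 if possible. For the Cupriavidus enzyme, expect CO near 1943 and CN near 2071 and 2080 cm⁻¹, with CO moving to about 1960 on reduction. One clean set of responsive bands suggests a properly matured minority. Additional broad, unresponsive bands would suggest an iron site lacking nickel, favouring the first cause.

Meanwhile, compare nickel and IPTG levels in 50 mL cultures by extract activity, normalised to a Strep blot. If nothing improves, try an FNR-positive K-12 host, checking that it suits your promoter.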